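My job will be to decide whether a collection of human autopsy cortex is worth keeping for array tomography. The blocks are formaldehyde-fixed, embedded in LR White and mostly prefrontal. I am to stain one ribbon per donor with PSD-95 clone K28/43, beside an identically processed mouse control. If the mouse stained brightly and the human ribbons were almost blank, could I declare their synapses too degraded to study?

I would be judging an entire specimen by one molecular contact, against a control with a different past. A molecule can survive perfectly well while the part that an assay needs becomes inaccessible. Lipid-anchored proteins do this when they aggregate: some fail to enter detergent and appear anchorless, probably because the lipid is trapped inside.

The mouse would show only that the reagents work on mouse. K28/43 loses virtually all specific staining in autopsy cortex like ours, while other clones still detect PSD-95 there. Perhaps its epitope gets covered or modified after death; that hasn't been tested. Either way, I could condemn a usable collection.

Before grading anything, I need to rescreen sibling clones on these very blocks. I'll begin with K28/77 and include K28/74 and K28/37, running dilutions on serial 70 nm sections from several donors. Puncta should continue into a neighboring section and lie against synapsin, with lipofuscin excluded. Then I'll survey the collection with the strongest candidate and retest each poor block with a second clone.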